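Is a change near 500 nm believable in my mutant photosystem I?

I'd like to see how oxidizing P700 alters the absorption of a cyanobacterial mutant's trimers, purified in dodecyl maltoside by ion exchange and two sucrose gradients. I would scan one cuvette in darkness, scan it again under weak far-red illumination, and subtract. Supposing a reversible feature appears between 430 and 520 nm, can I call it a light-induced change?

Yes, you can. Blue-green differences become misleading when separately purified samples, such as mutant and wild-type photosystem I, carry unequal amounts of loosely bound carotenoid. That is when an additional gradient is needed. Your two spectra come from the same material in the same cuvette, so the amount of loose carotenoid is identical in both, however it got there, and its steady absorption cancels. Use the preparation as it is, subtract the dark scan from the illuminated one, and report the reversible feature as a light-induced absorption change.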